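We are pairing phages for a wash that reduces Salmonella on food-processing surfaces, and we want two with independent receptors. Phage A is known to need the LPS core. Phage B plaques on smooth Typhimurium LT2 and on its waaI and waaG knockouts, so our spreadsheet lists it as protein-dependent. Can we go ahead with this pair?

Approving now could pair two phages that both need the core. Your knockouts also lack O-antigen, so B may be entering through a protein that smooth cells keep covered.

First test B on ΔwaaB, which loses a core branch galactose but retains O-antigen, and confirm its normal ladder on a silver-stained gel. Measure adsorption as well as plaques, including on the sensitive knockouts. If ΔwaaB resists and restoring waaB rescues infection, B needs the core too, so reconsider the pair. Continued sensitivity excludes only that galactose and does not prove independence.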